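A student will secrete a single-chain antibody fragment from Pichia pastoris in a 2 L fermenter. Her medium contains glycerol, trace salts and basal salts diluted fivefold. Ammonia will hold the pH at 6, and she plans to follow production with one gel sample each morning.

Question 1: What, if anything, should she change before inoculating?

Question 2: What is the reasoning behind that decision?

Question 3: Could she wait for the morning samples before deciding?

Answer 1: She should include about 5 g/L ammonium chloride, added before the initial pH adjustment.

Answer 2: Starting ammonium comes from neutralizing phosphoric acid, so fivefold dilution leaves only about 70 mM. The controller follows acidity and may not maintain that pool. Nitrogen starvation may then release proteases, although this mechanism is unproven.

Answer 3: No. Proteolysis can start suddenly and irreversibly consume the entire product between samples. She should supplement first, then verify the dose with ammonium assays and reducing gels on samples taken hours apart.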